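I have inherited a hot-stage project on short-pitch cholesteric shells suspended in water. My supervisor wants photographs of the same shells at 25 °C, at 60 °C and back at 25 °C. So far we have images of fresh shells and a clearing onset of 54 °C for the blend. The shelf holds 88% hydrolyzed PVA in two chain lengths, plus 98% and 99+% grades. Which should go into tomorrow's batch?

Ordinarily I would take the 88% grade for its greater surface activity, but that could cost me the last photograph. At 5 wt%, it can hold shells together all the way into the isotropic phase, only for them to break within seconds of becoming cholesteric again. The longer-chain bottle would be no remedy.

What I need is at least 98% hydrolysis, in the core as well as the surrounding water. I will dissolve the 99+% grade (85–124 kg/mol) at 90–95 °C to make 5 wt%. The 98% grade (13–23 kg/mol) should also protect them, although it allows a few focal conic domains on the thin side.

This guidance rests on qualitative evidence from a single family of mixtures, so I will rehearse with one drop. I will count shells, approach 54 °C at 0.3 K/min, start the camera while they are hot, cool and count again. I should also warn my supervisor that the final photograph will probably show irregular fans, since the original alignment returns very slowly.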